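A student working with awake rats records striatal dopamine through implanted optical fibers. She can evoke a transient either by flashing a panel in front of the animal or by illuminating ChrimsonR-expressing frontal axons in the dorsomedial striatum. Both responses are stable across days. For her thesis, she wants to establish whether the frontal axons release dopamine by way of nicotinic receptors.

**1. The usual approach, injecting mecamylamine intraperitoneally, risks a false negative. Would a reduced flash response remove that worry?**

It would not. In mice, even 10 mg/kg can strongly suppress visually evoked dopamine while sparing the optogenetic response. Artificial drive might overwhelm a partial block, although that explanation is untested.

**2. What should she do instead?**

She should infuse where she stimulates and records, using an optofluid cannula that combines a fiber with a drug channel. After recording a baseline, she delivers 2 µg/µL mecamylamine in sterile saline at 0.06 µL/min and records again after about 10 minutes. She then calculates 100 × post-infusion peak / baseline peak and compares it with saline infusion in the same rats on counterbalanced days.

**3. How should she interpret a reduction?**

A loss beyond that with saline supports local nicotinic involvement. A little over half is a reasonable expectation in mice, but the settings need validating in rats. Because concentrated mecamylamine can also block NMDA receptors, she should check that evoked acetylcholine persists.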